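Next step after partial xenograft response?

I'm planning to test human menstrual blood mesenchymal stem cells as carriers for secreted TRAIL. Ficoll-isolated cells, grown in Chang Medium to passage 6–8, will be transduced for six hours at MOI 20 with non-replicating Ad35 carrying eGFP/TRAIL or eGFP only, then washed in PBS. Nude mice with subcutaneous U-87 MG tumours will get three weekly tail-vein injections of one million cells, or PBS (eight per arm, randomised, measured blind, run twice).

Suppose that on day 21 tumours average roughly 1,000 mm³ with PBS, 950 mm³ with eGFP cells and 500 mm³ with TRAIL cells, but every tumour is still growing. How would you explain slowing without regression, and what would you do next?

Tumour volume reflects the balance of cell division and loss, so substantial killing can coexist with growth. The eGFP arm is close to PBS, which makes carrier or vector effects an unlikely explanation for the halved volume.

One concern is that TRAIL kills the carriers themselves. They would have to die before delivering much protein, but mesenchymal stem cells are generally TRAIL-resistant, and the response argues for useful secretion. Limited exposure matters more. Most intravenously injected cells lodge in the lungs and disappear within days, and nude mice retain innate immunity against human cells. The vector cannot spread, so weekly injections probably provide brief, uneven pulses. Incomplete sensitivity of U-87 MG could also contribute, since some exposed cells may never reach the apoptotic threshold.

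These limits need not be extreme. Assuming a starting volume of 100 mm³, controls have doubled roughly 3.3 times and treated tumours 2.3 times. That is only about a 30% reduction in net growth rate, so regression would require over three times the present effect.

The likeliest reading is real TRAIL activity, with killing too limited to outpace proliferation. Next, collect tumours about one, three and seven days after a dose, and map eGFP carriers, TRAIL, cleaved caspase-3 and Ki-67. Compare the TRAIL sensitivity of cells recovered from treated and control tumours. Sparse carriers with transient, nearby apoptosis would favour more frequent or intratumoural dosing. Ample TRAIL with little apoptosis would favour adding a sensitiser, such as radiation, tested alone and in combination.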